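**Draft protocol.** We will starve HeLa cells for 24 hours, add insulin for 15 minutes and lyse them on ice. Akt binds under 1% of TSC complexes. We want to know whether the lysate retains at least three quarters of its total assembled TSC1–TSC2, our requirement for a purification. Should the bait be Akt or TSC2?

**Comments.** A small, possibly altered pool sits within a large one, where averaging can hide it. Thawed cartilage microtissues can likewise lose their surface cells while overall viability stays high.

That misleads when the minority is the subject. To detect remodelling by Akt, you would pull down Akt and compare its accompanying subunits. Your requirement, however, concerns the total. Akt-bound complexes may well lose TSC1, but losing them all would cost under 1%, against an allowance of 25%. Use TSC2.

1. Precipitate TSC2 from equal amounts of starved and stimulated lysate.
2. Blot for both subunits at unsaturated exposures.
3. Accept the stimulated lysate if it yields at least 75% as much co-precipitated TSC1.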